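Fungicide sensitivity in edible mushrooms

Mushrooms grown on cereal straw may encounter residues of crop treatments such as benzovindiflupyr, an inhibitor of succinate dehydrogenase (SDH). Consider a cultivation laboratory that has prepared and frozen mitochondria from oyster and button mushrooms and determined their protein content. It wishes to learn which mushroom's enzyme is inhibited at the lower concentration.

The usual assay couples dye reduction to added decylubiquinone, which competes with the inhibitor and understates its potency. Instead, omit quinone and follow succinate-driven cytochrome c reduction at 550 nm, with cyanide preventing reoxidation. Match samples by uninhibited SDH activity, because IC50 depends on it. Titrate the inhibitor, subtract malonate-resistant rates and fit the IC50. Then repeat with glycerol-3-phosphate, confirming that it supports a measurable rate. This substrate bypasses SDH while using the same endogenous quinone and complex III. A much higher IC50 implicates SDH, whereas a similar one means complex III may contribute.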